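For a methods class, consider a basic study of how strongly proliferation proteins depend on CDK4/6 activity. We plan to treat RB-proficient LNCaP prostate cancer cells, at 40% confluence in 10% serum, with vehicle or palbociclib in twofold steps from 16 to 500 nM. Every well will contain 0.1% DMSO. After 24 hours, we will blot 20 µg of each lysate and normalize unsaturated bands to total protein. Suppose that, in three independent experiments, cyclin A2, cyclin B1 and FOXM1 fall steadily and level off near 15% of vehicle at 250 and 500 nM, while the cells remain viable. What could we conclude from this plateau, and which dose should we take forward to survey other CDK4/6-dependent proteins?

We would naturally read this as a saturated response, so let's see whether anything else could flatten the curve. Dying cells could lose these proteins, but ours remain viable. Solvent is constant, and unsaturated bands normalized to total protein argue against an overexposure or loading artifact. With 24 hours of growth from 40% confluence in full serum, crowding or starvation is also unlikely to explain a dose-dependent fall.

Could the cells be pushing back? Cyclin D can accumulate and CDK2 can sustain RB phosphorylation during CDK4/6 inhibition. That might contribute to the floor, but we see no rebound at higher doses, so it gives us no reason to distrust this range.

The remaining 15% is harder to assign. Each protein's level reflects synthesis and destruction, and cells already past the restriction point can finish their cycle despite the drug. LNCaP cells grow slowly, so at 24 hours we could be seeing late-cycling cells, basal expression or a subpopulation that escapes arrest. A bulk blot cannot separate these. All three proteins also normally fall in G1, so their loss needn't mean direct regulation by CDK4/6.

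We can conclude that about 85% of their abundance, the 100% in vehicle minus the 15% remaining, is lost to palbociclib within 24 hours, and that doubling the dose from 250 nM adds nothing detectable. We cannot conclude that the remainder is CDK4/6 independent or that the kinases are completely inhibited.

Let's take 250 nM forward for 24 hours against matched vehicle. It is the lowest tested dose on the plateau, and 500 nM would add off-target risk without evident benefit. We can be fairly confident that other short-lived proteins driven by E2F or FOXM1 will fall too, with stable proteins changing less.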